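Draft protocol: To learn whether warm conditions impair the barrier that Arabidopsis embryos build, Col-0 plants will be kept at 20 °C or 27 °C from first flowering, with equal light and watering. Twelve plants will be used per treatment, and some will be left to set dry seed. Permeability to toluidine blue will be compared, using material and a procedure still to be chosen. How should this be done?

Comments: The dry seed invites testing the offspring after the process of interest has ended. Such a delay mixes faults of construction with later breakdown. Mutant seedlings can leak despite normally staining embryos, perhaps through growth strain. If warmth does likewise, which is only a suspicion, seedlings would overstate the embryonic damage. Test the embryos themselves.

1. Mark opening flowers, and stain an age series at each temperature, since warmth alters developmental speed.
2. Compare embryos that fill the seed but have not dried. Younger ones stain regardless, as exclusion begins only around mid torpedo, after the cuticle appears continuous.
3. Dissect them into baskets, discarding injured ones.
4. Immerse for one minute in 0.05% toluidine blue with 0.4% Tween 20, and rinse five times.
5. Check that the 20 °C embryos are largely unstained, then score the fraction and extent of staining.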